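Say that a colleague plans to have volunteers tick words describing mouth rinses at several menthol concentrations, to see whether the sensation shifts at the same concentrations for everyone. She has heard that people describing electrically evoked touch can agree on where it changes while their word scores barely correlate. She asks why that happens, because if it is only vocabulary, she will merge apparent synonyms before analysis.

Why their words differ is unsettled: it could be vocabulary or truly different sensations. The arithmetic is known. Repeated ticks give proportions x(a,k) for stimulus a and word k. A change produces differences Δₖ = x(a,k) − x(b,k). If two people change different words, their differences never line up, and baselines simply cancel. Yet d(a,b) = √ΣₖΔₖ² is unchanged by swapping columns.

She should therefore leave the words unmerged, compute each volunteer's distances, and correlate them between volunteers, adopting that measure for rinses if it beats both word correlations and shuffled concentration labels.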